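The purpose of giving yeast mating pheromone together with osmotic stress is to learn how two pathways interact. With sorbitol as the stress, the combination kills a sizable minority, although nobody knows why. Dead cells make no reporter and may fluoresce red, creating the impression that the pathways exclude each other.

Reserpine is added to bacteria to reveal whether they resist an antibiotic by pumping it out. In Mycoplasma hyopneumoniae, the standard amount restrains growth even without antibiotic, so poor growth can suggest pumping where there is none.

What these cases share is a readout that cannot distinguish a selective block from a preparation in trouble.

Exercise

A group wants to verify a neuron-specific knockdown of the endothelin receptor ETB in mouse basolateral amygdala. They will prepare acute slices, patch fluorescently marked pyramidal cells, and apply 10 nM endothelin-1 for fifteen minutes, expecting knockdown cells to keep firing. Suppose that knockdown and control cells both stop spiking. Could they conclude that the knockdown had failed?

Solution

The test treats lost activity as proof that one target was engaged. Yet a sufficiently harsh exposure removes activity by undermining the assay itself, with or without that target.

Spikes stand where reporter production and bacterial growth stood above. The unintended action here is on vessels, whose receptors a neuronal knockdown leaves intact. Concentrations of 1 nM and up constrict them, spikes vanish, and recordings become unsteady, probably because the slice moves. A successful knockdown could thus be discarded. Unlike reserpine, the peptide cannot be vetted by trying it alone on the same readout, since it is expected to lower firing anyway. The vessels must be watched directly.

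The conclusion would be unjustified, because silence at 10 nM is no measure of neuronal receptor signaling. The group should use about 200 pM, made with 100 µL of 100 nM stock per 50 mL. They should confirm that this is below their vascular threshold, with no vessel narrowing and series resistance within 15% for 30 minutes. Control cells should then fire less while remaining able to spike, and cells with effective knockdown should escape that reduction.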